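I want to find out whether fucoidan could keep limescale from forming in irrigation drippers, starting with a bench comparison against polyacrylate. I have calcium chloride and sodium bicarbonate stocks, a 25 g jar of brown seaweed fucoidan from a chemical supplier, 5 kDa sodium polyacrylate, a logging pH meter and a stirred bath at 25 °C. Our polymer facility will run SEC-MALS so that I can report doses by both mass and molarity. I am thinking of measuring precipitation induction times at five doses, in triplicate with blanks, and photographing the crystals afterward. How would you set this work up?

The pH method suits this question, because calcium carbonate precipitation releases acid and gives a clear downturn. Carbon dioxide escape can blur that signal, and nucleation is erratic, but covered vessels, constant stirring and your replicated blanks should handle both. At antiscalant doses of a few milligrams per liter, neither polymer should bind enough calcium to mimic inhibition just by lowering supersaturation. A beaker cannot reproduce evaporation or biofilm in a dripper, though that is acceptable for a first screen.

The larger risk is that the powder may not be what its label suggests. Commercial fucoidan varies widely in fucose and sulfate content, and it can carry alginate, laminarin, salts or carbohydrate filler. Alginate matters especially, because its carboxylates generally interact with calcium carbonate more strongly than sulfate esters do. A minor alginate fraction could produce a convincing delay and distorted crystals that you would credit to fucoidan, while a mostly inert powder could make you abandon a useful polymer. I can't tell whether your jar has either problem, and neither can the planned measurements. SEC-MALS will give a molar mass for whichever polymers elute without identifying them, so even the molar doses could be precise figures for the wrong substance.

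Before starting the dose series, I would send some powder for compositional analysis covering neutral sugars, uronic acids and bound sulfate. Look for fucose as the leading sugar and substantial sulfate, and replace the material if glucose or alginate's mannuronic and guluronic acids are prominent. Then run your five doses in triplicate against polyacrylate at 25 °C, choosing a mixture whose blank precipitates in about twenty minutes, and photograph the crystals as planned. If the analysis finds a little alginate, include alginate alone at the amount carried by your highest dose, so you can see how much of the delay it explains.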